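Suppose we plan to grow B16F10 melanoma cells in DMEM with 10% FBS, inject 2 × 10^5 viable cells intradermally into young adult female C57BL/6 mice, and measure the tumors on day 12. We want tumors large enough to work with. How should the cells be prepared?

Start with where a tumor measurement comes from. It reflects how many live cells went in and how well they then grew. Counting fixes the first quantity but leaves the second open. In at least one stock used this way, cells that pellet black make smaller day 12 tumors than cells that pellet gray to white. Accepting black as natural for melanoma therefore costs tumor size, even at the correct viable dose.

Now work backward. Black pellets come from cultures at about 80–100% confluence, and sparser cultures pellet pale. So the harvest must come before cultures pass 80%, about 6 × 10^6 cells per 10 cm dish.

That ceiling sets the routine. Split first at 50–60%, seed 1.5 × 10^6 cells in 8 mL per dish, and split about daily, using the cells 3–5 passages after thawing.

Finally, since the count cannot stand in for the color, check both. Inject a gray to white pellet with at least 95% viability, and if the pellet is black, start a new vial.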